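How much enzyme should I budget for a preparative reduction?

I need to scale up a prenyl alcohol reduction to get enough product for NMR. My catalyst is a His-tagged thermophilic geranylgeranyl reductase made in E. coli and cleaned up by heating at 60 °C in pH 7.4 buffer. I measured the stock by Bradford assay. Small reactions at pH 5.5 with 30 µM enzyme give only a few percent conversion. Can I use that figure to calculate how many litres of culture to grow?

Not yet, because you may have far less than 30 µM in solution. Your Bradford reading describes the neutral stock, and this enzyme, once heat-treated, can largely precipitate on reaching pH 5.5. Scaling from that conversion could greatly inflate your culture volume.

Make a small batch with no heat step. Bind clarified lysate to cobalt or nickel resin, wash with neutral buffer, and elute with 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4. Keep it there until you set up the reaction, since acidic elution recovers less. Then add 100 mM succinate pH 5.5 and check the resulting pH.

The precipitation is only thinly documented, so look for it yourself. Keep samples of both batches at reaction pH, concentration and temperature for the whole incubation, centrifuge, and run each pellet beside its supernatant. Include a known substrate as an activity control.

Remeasure conversion with soluble enzyme and choose your reaction volume from that. The protein required is mg = µM × mL × kDa / 1000, and optimized autoinduction should supply around 150 mg per litre.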